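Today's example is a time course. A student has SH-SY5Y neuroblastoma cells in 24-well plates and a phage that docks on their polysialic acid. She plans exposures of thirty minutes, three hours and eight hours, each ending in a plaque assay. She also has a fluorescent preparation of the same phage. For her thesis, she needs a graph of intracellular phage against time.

Her graph depends above all on how well she clears the cell surface. Phage sitting there can greatly outnumber phage within, so even a small remnant could turn her uptake curve into a binding curve.

Would cold glycine at pH 2.2 do? It can deform the cells and still leave phage behind, and gentler acid is unlikely to remove more. What about proteinase K? The capsid is sturdy, and some infectivity survives. She should let soluble polysialic acid, sold as colominic acid sodium salt, compete with the cells for the phage.

Follow her through one time point. After two washes with medium, she adds medium containing the competitor at 1 mg/mL and waits five minutes at 37 °C under 5% CO₂. She does this three times in all, always with fresh solution. Five PBS washes take away the released particles. Her imaging wells now go into 4% paraformaldehyde.

The remaining cells get brief trypsinization, transfer to tubes, four minutes at 400 × g, and two more PBS washes. She lyses them in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA at pH 8.0, vortexing for ten seconds on either side of an hour at room temperature.

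Notice that each sample needs a twin, treated alike but never lysed. She titers both and plots lysed minus unlysed. If the twin gives more than a small share of the plaques, that point is unreliable, and she should raise the competitor concentration or add cycles.

Can she assume it works? No, because it has had little testing across phages and lines. She should look for bare surfaces with glowing vesicles, background counts after loading at 4 °C and stripping, and an unchanged titer after an hour in lysis buffer.

Be careful with both ends of her curve. Stripping gives the thirty-minute sample another fifteen minutes of possible entry, while by eight hours some internalized phage may no longer form plaques.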